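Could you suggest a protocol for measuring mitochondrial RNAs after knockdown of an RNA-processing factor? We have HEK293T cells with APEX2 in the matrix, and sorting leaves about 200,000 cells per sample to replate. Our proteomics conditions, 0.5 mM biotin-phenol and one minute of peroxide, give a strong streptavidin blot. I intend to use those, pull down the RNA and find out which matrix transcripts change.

What stands out is that you are carrying a protein-labeling dose into an RNA experiment with few cells. At 0.5 mM, the probe limits RNA recovery, however good the blot looks. The change that matters most is moving to 5 mM biotin-aniline, which raises yield while staying spatially specific. Biotin-phenol at 5 mM gives the most impressive blot, but captures substantially more RNA from the wrong places.

1. Confirm matrix localization by immunostaining. Your construct will do. The L242F variant offers roughly 1.5 to 2 times the RNA, but slightly increases cytoplasmic bias.
2. Incubate cells in medium containing 5 mM biotin-aniline for 30 minutes at 37°C. This alone barely affects viability.
3. Add hydrogen peroxide to 1 mM for 10 seconds, omitting it from a control well.
4. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox.
5. Extract RNA at once, because the full reaction is toxic. Treat with DNase, reserve some input and capture the rest on streptavidin.
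6. Run RT-qPCR for MT-ND1 and nuclear XIST, assaying equal fractions of input and enriched cDNA.
7. Calculate percent recovery as 100 × k × 2^(Ct_input − Ct_enriched). Here k is the input mass reverse transcribed, divided by the pulldown mass, divided by the fraction of eluate reverse transcribed. For 50 ng of input, a 1,000 ng pulldown and half the eluate, k is 0.1.
8. Divide MT-ND1 recovery by XIST recovery to obtain specificity.

Before spending sorted cells, run unsorted ones at both 0.5 and 5 mM biotin-aniline. Adopt the higher dose if recovery improves and specificity holds. The direct evidence on dose comes from L242F, and 5 mM is not a proven optimum, so your own gain needs measuring. Then label knockdown and control cells identically, and compare their inputs as well as their eluates.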